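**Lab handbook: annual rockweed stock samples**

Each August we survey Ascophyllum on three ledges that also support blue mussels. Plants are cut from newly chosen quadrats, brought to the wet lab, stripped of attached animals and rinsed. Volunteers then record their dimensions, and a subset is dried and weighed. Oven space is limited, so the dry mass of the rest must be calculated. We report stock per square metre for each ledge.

These plants are harvested and cleaned before anyone puts a tape around them. Mussels cause trouble when plants are remeasured in place, because shells swell the bundle and pulling apart threaded shoots damages the individuals being followed. Such work calls for a girth taken 2–3 cm above the holdfast. Our samples contain no shells and are never revisited, so use maximum circumference, which predicts mass more precisely.

1. Keep all shoots from one holdfast together, including pieces loosened in washing, so that each record represents a whole individual.
2. Measure length (L) to the longest tip, then bundle the shoots and measure the greatest circumference (C). Use steady tension, because squaring magnifies tape errors.
3. Dry and weigh plants from the full size range, so that predictions need no extrapolation.
4. Fit ln(dry mass) = a + b ln(L × C²). Compare slopes before combining ledges, since plant shape can vary.
5. Back-transform with a bias correction, because simple exponentiation underestimates mean mass. Add the masses and divide by the area sampled to obtain the stock.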